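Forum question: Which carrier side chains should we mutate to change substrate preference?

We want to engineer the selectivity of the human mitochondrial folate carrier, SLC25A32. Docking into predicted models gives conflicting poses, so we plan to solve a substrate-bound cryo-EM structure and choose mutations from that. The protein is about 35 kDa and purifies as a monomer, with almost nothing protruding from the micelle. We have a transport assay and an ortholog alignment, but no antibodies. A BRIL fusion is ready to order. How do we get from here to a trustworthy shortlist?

Best answer: Your shortlist depends on resolved side chains, so reconsider the construct first. BRIL junctions can bend even when predicted to be helical, and aligning on the Fab then blurs the pocket.

Borrow a binding site instead. A published nanobody recognizes the loop between transmembrane helices 4 and 5 of a relative, uncoupling protein 1. If your equivalent loop is similar in length, poorly conserved and tolerant of mutation, superpose the structures and replace the whole epitope segment, roughly 20 residues. Cross over where the backbones agree, keep the helical register and add no linkers. Also copy nearby donor residues that support the loop or touch the nanobody.

Give the nanobody the Fab-contacting framework residues of TC-Nb4, preserving its antigen contacts. Add the universal anti-nanobody Fab, NabFab, and its elbow-stiffening nanobody, and confirm that all four components coelute.

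This approach rests on one target, so compare expression and transport with wild type. Choose mutations only where side-chain density is clear, exclude the borrowed loop, and test them in the native carrier.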